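A hasty reader assumes that a protein melting near 67 °C must last at 37 °C. Yet HIV envelope vaccine proteins with that melting point can lose all detectable antibody binding within days in carbomer-lecithin, an immune-boosting additive, while surviving well in buffer. The reason is unknown.

Respiratory syncytial virus also changes while waiting. Over a few refrigerated days, its fusion protein spontaneously refolds, so an antibody against the original shape finds little, while one recognising both shapes still binds. The shared pattern is that delay depletes the form being measured.

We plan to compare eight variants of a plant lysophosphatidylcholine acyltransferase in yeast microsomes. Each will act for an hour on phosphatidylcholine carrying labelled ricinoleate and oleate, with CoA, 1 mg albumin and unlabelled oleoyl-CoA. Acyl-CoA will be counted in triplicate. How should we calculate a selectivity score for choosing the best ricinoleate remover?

This plan also holds a changeable substance for a long time before reading just one of its forms, which invites an underestimate.

| Part | Vaccine | Virus | Our assay |
|---|---|---|---|
| Form at risk | Intact protein | Original fold | Acyl-CoA |
| Cause of loss | Unknown | Refolding | Yeast thioesterases |
| Still measurable | No binding | Total protein | Ester plus free acid |

A score based on acyl-CoA would hide the best variants. Fixation can preserve those proteins, but would endanger our enzyme, so the useful model is the antibody that sees both shapes.

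Learn this particular fact: yeast microsomes hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter appreciably. The unlabelled trap doesn't keep nearly all released ricinoleate from becoming free acid.

Count both extraction phases, including the precipitated albumin. For each chain, calculate (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity, and score the ricinoleate total over the oleate total. Check each variant with the CoA scavenger DTNB in excess over free thiols. Both products should fall to traces, and persistent free acid would suggest phospholipase activity.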